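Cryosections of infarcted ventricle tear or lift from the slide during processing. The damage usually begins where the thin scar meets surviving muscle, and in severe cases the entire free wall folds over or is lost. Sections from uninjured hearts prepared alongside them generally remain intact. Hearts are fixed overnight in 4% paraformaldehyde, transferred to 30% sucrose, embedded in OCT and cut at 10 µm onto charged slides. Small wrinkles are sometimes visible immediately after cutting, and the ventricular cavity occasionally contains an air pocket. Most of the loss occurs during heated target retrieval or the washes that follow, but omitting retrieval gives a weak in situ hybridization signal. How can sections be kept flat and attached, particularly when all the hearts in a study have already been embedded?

The most likely cause is poor initial contact with the slide. Scar and muscle compress differently during cutting, and an unfilled cavity leaves the thin wall unsupported. Hot retrieval solution then gets under the resulting wrinkles. Existing blocks can usually be rescued, and inspecting a section after each step shows whether cutting or adhesion needs more attention.

For wrinkles or tears present from the start, fill any exposed air pocket with a little chilled OCT, refreeze and reface. Equilibrate the block for 30 minutes at about −20 °C, use a fresh blade and anti-roll plate, and rotate the block so that the blade does not strike the thin wall first. Cut slowly, try 12 to 14 µm if tearing persists, and reject wrinkled sections.

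For flat sections that lift later, use fresh high-adhesion slides such as Superfrost Plus Gold. Air-dry for one to two hours, rinse off the OCT in PBS, bake at 60 °C for 30 to 60 minutes, and post-fix in cold 4% paraformaldehyde for 15 minutes. Dehydrate through 50%, 70% and 100% ethanol and dry completely. Retrieve for about five minutes at 95 to 98 °C in a steamer, since bubbling strips sections, and wash by gentle immersion.

If losses continue, compare retrieval at 85 to 90 °C with a protease-only titration on spare infarct sections. Use positive and negative control probes and judge scar and muscle separately, then apply one protocol to every group. Tape transfer is the fallback for blocks that will not cut intact, though it needs testing with the hybridization assay. Thawing and re-embedding is a last resort because it risks morphology and RNA quality.

For future hearts, let the tissue sink in sucrose, equilibrate it in equal parts 30% sucrose and OCT, and fill the ventricle with OCT through a blunt needle before freezing.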